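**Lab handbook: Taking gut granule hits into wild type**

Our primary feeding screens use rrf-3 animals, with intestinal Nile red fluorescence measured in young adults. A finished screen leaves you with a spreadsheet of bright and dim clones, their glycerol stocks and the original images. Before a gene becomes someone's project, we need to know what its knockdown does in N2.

1. **Test every clone for change in both directions.** Many effects will fade in N2, but a few may reverse strongly. Requiring agreement with the screen throws those genes away.
2. Run stage-matched rrf-3 and N2 together, so that age and batch do not mimic a strain difference. Include pgp-2 RNAi, which should dim both.
3. Calculate log2(clone/empty vector) within each strain, because baselines can differ. Plot the strains against each other with zero lines, since a good correlation can conceal sign changes.
4. Record clones as retained, weakened, unresolved or reversed. Reversal requires confidence intervals on opposite sides of zero and an independent repeat.
5. Check images of reversed clones, because arrest, small size or gut damage can alter uptake.
6. Dilute those clones with empty-vector bacteria in rrf-3. Recovering the N2 direction implicates knockdown depth. Otherwise, compare intestinal and neuronal RNAi, since sensitization extends the tissues reached. Both explanations remain unproven, and the rrf-3 mutation itself could contribute.
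7. Examine a mutant or tissue-specific rescue before assigning a regulatory role, because RNAi has given conflicting answers.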